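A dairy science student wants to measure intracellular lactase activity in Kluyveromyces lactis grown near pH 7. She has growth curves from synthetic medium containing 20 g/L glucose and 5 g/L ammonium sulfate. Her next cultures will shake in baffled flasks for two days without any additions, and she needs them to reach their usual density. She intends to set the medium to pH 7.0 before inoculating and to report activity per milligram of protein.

The pH of a yeast batch culture depends strongly on its nitrogen source, because ammonium consumption drives it down and growth on urea tends to nudge it up.

**Question 1. Why is setting the initial pH insufficient, and why not use a simple fix?**

Unbuffered ammonium medium becomes several units more acidic as cells multiply. Heavy buffering can hold the pH at the expense of growth, and at neutrality even about 35 mM citrate-phosphate can delay yeast for a long time. Going over wholly to urea leaves an upward drift. It can also slow Saccharomyces cerevisiae markedly, so she should not assume it is harmless in her species.

**Question 2. What should she prepare?**

The key is to pair the nitrogen sources, which keeps growth normal and leaves little drift for a buffer to handle. For one liter, she first dissolves 2.5 g ammonium sulfate and 2.5 g urea. Next she adds 20 g glucose, any required drop-out supplement and 1.7 g yeast nitrogen base containing neither amino acids nor ammonium sulfate. From 1 M stocks, she adds 16.5 mL Na₂HPO₄ and 1.8 mL citric acid, giving only about 18 mM buffer. She brings the medium to volume, corrects it to pH 7.0 with either stock and passes it through a sterile filter. Autoclaving would decompose the urea.

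**Question 3. How will she know that it works?**

Support for this recipe in K. lactis is limited to one laboratory strain. She should grow hers in the new and ordinary media side by side, comparing lag, growth rate and final density. She should also measure supernatant pH at inoculation, halfway and at harvest, where about 6.5 would be unsurprising. A longer lag calls for less buffer. If pH sinks too far, she can try a slightly higher starting pH or more urea, although both are untested. Finally, citrate binds metals and her enzyme depends on them, so she should wash the cells and check that carryover does not affect the assay.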